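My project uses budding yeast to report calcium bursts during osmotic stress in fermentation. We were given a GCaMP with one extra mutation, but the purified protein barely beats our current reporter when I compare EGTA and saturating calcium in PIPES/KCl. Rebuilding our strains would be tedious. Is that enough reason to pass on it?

Keep the mutant until you have compared both proteins with magnesium. Yeast cytosol contains this ion, and millimolar amounts can increase a GCaMP's calcium-free glow severalfold while the saturated signal holds steady. One mutation may transform that sensitivity, which your assay cannot reveal.

Rerun equal amounts of protein at cytosolic pH with 1 mM free Mg²⁺ in both solutions, accounting for chelation. Divide saturated by calcium-free fluorescence and compare again. The gap could grow or shrink. Evidence across organisms is sparse, so verify any advantage under osmotic stress in one strain before rebuilding the rest.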